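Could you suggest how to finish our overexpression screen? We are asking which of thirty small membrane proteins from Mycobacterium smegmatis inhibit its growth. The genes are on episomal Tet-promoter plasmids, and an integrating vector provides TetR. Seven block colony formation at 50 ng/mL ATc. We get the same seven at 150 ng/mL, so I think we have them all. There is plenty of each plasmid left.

Agreement between doses does not show that the list is complete. TetR can keep limiting expression at high ATc, even when you make less of it, and some proteins inhibit only above that ceiling. Use your remaining DNA as follows.

1. Electroporate equal quantities of all thirty plasmids into one batch of M. smegmatis without TetR. Run empty vector, a confirmed inhibitor and a no-DNA control too.
2. Verify that those preparations give normal yields in your TetR strain without ATc.
3. Count selective dilution plates, and express colonies per microgram as a fraction of the empty-vector yield in that host. Repeat independently.
4. Flag fractions below roughly 0.01. Inhibitors generally give a thousandth or less, while a tenth is compatible with a harmless gene. Support for these figures is limited, so let your replicates refine the cutoff.
5. Report every gene reproducibly positive in either assay, marking those that induction missed.

For genes that transform and grow normally throughout, sequence the promoter and insert from TetR-free colonies. Check important ones by Western blot against a tagged inhibitor, and describe them as non-inhibitory at the expression achieved.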